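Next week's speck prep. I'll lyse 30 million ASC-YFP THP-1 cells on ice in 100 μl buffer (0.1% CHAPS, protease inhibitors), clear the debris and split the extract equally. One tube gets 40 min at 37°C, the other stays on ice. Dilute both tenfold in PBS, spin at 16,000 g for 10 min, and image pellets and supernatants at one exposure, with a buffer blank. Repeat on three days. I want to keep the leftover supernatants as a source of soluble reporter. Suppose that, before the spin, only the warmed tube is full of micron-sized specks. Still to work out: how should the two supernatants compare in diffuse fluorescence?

I start from the fact that both tubes contain the same amount of ASC-YFP, so whatever pellets as specks must be missing from the supernatant. Dense, micron-sized protein assemblies should sediment readily at 16,000 g for 10 minutes, while unassembled ASC stays in solution. Specks are stable enough to survive dilution, and a tenfold dilution in cold PBS should discourage new assembly in the control.

Could YFP make the specks pellet when untagged ones would not? The tag adds mass and may alter packing or assembly rate, but particles this large should pellet comfortably with or without it. Both tubes also contain the same fusion, so this does not threaten the comparison.

I then ask what diffuse fluorescence actually reports. It includes intact soluble fusion, small oligomers, any cleaved YFP and lysate autofluorescence, which a buffer blank will not remove. Even a supernatant with no assembly-competent ASC left could therefore glow faintly. To hide the depletion, these background sources would have to dominate the starting signal, which seems unlikely in a concentrated reporter extract with protease inhibitors that yields abundant fluorescent specks. If hardly any reporter had assembled, I would see similar supernatants and two dim pellets, which fits poorly with a tube full of specks.

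I expect the warmed supernatant to be clearly dimmer than the iced one, with a correspondingly brighter, speck-filled pellet. The size of the drop depends on the fraction assembled, and it need not reach the buffer blank. For soluble reporter, I would keep the iced sample's supernatant and hold it cold, remembering that it is now tenfold diluted. The warmed supernatant is the depleted fraction and will be a poorer source.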